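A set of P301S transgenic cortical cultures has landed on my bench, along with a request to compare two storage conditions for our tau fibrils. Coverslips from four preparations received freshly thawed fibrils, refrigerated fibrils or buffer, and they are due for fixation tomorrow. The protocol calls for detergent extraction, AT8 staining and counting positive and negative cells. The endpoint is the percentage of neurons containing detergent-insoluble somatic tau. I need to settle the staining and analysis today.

Detergent extraction removes soluble tau and leaves insoluble aggregates. In seeded P301S neurons it can therefore hide widespread diffuse or punctate AT8 staining. That matters when someone relates function to pathology and treats inclusion-negative neighbours as healthy controls. For that job I would compare the neighbours with unseeded cultures and pilot unextracted AT8 before choosing a stain. The evidence is slim and labs get mixed results, so it would need checking in our cultures.

Here, though, the endpoint is insoluble tau itself. No cell is serving as a healthy functional control, and a neuron containing only soluble phospho-tau is correctly counted as negative. Extraction removes exactly what I want to exclude, so I'll follow the protocol.

1. I'll code the coverslips so that I can't tell which treatment each received.
2. I'll extract them all with the same detergent concentration, time and temperature, handling the three conditions together, then fix in 4% paraformaldehyde.
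3. I'll stain with AT8, a nuclear dye and a neuronal marker that survives our extraction, and check that cells have stayed attached.
4. I'll choose fields using the neuronal channel and image with identical settings that don't saturate the inclusions.
5. I'll use the buffer coverslips to establish background, having a colleague identify those images, and fix one rule for calling a somatic inclusion.
6. I'll divide inclusion-bearing neurons by all neurons counted on each coverslip and multiply by 100. I'll also record neuronal density, since unequal cell loss could distort the percentage.
7. After decoding, I'll compare storage conditions within each preparation, treating preparations as the replicates, and confirm that a modest change of threshold leaves the conclusion intact.

My report will give the percentage of neurons with detergent-insoluble, AT8-positive somatic inclusions for each storage condition, which answers the question I was asked.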